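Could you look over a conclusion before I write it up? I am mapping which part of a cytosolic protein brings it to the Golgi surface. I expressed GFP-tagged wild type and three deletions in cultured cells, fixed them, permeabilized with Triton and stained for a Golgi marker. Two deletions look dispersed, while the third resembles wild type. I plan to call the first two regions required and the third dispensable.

Measure targeting live before making either claim. Permeabilization can wash away soluble protein, making a tiny bound remnant look normal even while other mutants look dispersed. Processing can also erase real targeting.

Image living cells at comparable, near-endogenous expression, avoiding saturation. Draw a mask from an independent Golgi marker. After subtracting background, calculate 100 × summed GFP inside the mask / summed whole-cell GFP. Compare each deletion with wild type, using 20–30 cells per construct across independent transfections.

Evidence on these artifacts is mixed, so check every construct both live and processed.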